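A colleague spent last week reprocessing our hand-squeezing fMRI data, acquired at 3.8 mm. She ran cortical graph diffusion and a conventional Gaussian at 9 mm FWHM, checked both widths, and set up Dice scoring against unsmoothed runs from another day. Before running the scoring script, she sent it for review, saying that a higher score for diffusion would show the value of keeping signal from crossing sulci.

Review: The separate-day reference is sound, but a win would be ambiguous. At this resolution, cortical voxels have few connected neighbors, so diffusion does much less averaging, which an unsmoothed reference may reward. Checking widths cannot reveal that.

Please feed simulated white noise through each subject's two smoothers, and shrink the Gaussian until median output variance in gray matter is equal. Score that version and an unsmoothed one as well. Claim an anatomical improvement if diffusion exceeds both. Until then, a win means only better agreement at equal FWHM, possibly from weaker smoothing.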